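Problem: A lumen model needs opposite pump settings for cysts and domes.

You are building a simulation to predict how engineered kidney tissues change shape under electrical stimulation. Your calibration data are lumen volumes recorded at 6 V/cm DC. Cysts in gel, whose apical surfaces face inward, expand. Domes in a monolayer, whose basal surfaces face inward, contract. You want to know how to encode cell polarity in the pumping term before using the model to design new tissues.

A quick fit would build in basal-to-apical pumping and could predict the wrong direction for tissues whose basal side faces the lumen. The dome data also contain electrotaxis, the collective migration of the sheet in the field. This probably causes failure at the rim, which the model would mistake for outward pumping. With migration stalled, domes inflate as cysts do. Additional untreated recordings would only tighten the fit around the wrong sign.

Replace the dome calibration as follows.

1. On flat monolayers at 6 V/cm, find the dose of the PI3K inhibitor LY294002 that brings velocity along the field near zero. Try about 25 µM, since 50 µM can send cells backward. Avoid blebbistatin, which relaxes the wall you are modeling.
2. Take off drug-absorbing silicone stencils. Pretreat for one hour and maintain that dose during perfusion.
3. Record stimulated and sham cultures, each with and without drug, for one hour before, four during and three after stimulation. Capture domes and adjacent cells in 1 µm slices every ten minutes.
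4. Measure the speed around each dome. Derive a cutoff from shams while blind to volume, and apply it throughout. Calibrate only on domes below it, listing the rest separately.
5. Divide volumes by baseline and compare stalled, stimulated domes with drug-treated shams. Check that volume change turns positive as speed drops, and that an ion transport blocker such as ouabain weakens the gain. If deflation persists, exclude residual motion and leaks before accepting outward transport.

If stationary domes fill, point the field-driven term toward the lumen in both geometries, and treat migration-related loss separately. Use the result to fix the sign only, because the inhibitor could alter the rate. Label independence from polarity as provisional, since it rests on one cell line and one drug, and domes are not simply inverted cysts. Check it in each new geometry.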